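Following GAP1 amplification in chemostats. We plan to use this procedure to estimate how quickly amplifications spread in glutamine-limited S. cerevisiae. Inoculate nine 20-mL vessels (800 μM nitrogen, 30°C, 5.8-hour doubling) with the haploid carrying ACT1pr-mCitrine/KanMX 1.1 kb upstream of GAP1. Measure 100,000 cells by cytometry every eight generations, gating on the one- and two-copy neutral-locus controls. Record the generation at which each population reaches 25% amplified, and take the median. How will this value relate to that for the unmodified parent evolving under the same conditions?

Let's put the reporter strain beside its parent and see what differs. We have added a few kilobases near GAP1 and two expressed proteins, mCitrine and the resistance enzyme. Their baseline cost is shared by every cell in a vessel, so it largely cancels in competition. The cost of extra copies does not, because only amplified cells pay it, and they pay in scarce nitrogen.

How big is that? Roughly, one cassette might make a few tenths of a percent of cell protein, with a similar fitness cost. GAP1 amplification under glutamine limitation plausibly gains around 10% per generation. Sweep time scales roughly inversely with that advantage, so reducing 10% to 9.7% turns 80 generations into about 82 or 83, well within our sampling interval. The cassette would have to cost a couple of percent per copy to matter, which is unlikely at this expression level.

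We also count reporter copies, whereas selection acts on GAP1. Could they part company? An amplification would need a breakpoint in the short gap between them. These events usually span several to many kilobases, so most will carry both. The neutral-locus controls could differ slightly in brightness per copy, but we are resolving a twofold step, and our starting population shows whether the one-copy gate fits.

So we expect the median time to 25% amplified to be about the same as in the unmodified parent. Any delay from the reporter should be a few generations at most, smaller than the likely spread among vessels.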